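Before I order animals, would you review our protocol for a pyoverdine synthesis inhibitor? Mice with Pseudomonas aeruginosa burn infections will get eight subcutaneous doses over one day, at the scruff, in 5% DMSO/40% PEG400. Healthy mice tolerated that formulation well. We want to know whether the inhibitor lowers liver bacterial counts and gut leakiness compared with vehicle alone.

Change the formulation first. PEG400 stops this organism growing at around 35%, and your mixture can reduce organ counts, inflammation and leakiness even from the scruff. Vehicle controls may then have too little disease to reveal your inhibitor's benefit, which no analysis can retrieve. Tolerability in healthy mice says nothing about this.

Try 10–20% w/v sulfobutylether-β-cyclodextrin in water. Its inactivity is unproven here, so run growth curves and an infected pilot against equal-volume saline, with all eight doses. Require a shift much smaller than the anticipated drug effect, and keep both controls.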